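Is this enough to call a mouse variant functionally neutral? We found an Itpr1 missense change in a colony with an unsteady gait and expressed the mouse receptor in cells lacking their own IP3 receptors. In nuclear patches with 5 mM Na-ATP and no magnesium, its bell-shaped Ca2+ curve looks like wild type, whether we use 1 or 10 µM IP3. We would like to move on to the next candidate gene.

Not yet, because all your recordings share one saturating ingredient. With no magnesium, your ATP is largely free, at around thirty times the type 1 receptor's EC50 of roughly 150 µM. Cells keep most of theirs bound to Mg2+. So much free ATP can conceal a defect in high-Ca2+ inhibition entirely, and a second IP3 concentration offers no protection.

Redo the comparison with 100 µM Na-ATP and 1 µM IP3, still without magnesium. Expect a peak of similar height at higher Ca2+. Try 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+, spending most patches where wild type is shutting down. Use a suitable chelator and measure free Ca2+ afresh, since ATP was doing some of your buffering.

Look for a variant that activates normally yet remains more active above about 10 µM Ca2+. Keep 5 mM ATP alongside, and confirm any gap at 10 µM IP3.

This advice rests on one conserved site in the human receptor, so yours may differ. Slower puff decay in intact cells with matched expression would provide independent support.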